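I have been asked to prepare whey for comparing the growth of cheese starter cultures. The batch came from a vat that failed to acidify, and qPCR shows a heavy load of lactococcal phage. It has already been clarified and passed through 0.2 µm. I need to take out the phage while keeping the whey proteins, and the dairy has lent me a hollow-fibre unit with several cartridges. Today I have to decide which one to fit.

I cannot settle this from particle dimensions. Oyster herpesvirus should be stopped by 750 kDa fibres on size alone, yet around 5% can pass and kill injected oysters about as well as the feed. A little escaped phage could likewise wreck my cultures.

The tentative 500 kDa choice for that virus may not transfer. I will filter through descending cutoffs, then test every permeate for plaques and starter inhibition on a sensitive strain, alongside untreated whey and sterile medium. I will fit the largest cutoff that leaves no detectable infectivity.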